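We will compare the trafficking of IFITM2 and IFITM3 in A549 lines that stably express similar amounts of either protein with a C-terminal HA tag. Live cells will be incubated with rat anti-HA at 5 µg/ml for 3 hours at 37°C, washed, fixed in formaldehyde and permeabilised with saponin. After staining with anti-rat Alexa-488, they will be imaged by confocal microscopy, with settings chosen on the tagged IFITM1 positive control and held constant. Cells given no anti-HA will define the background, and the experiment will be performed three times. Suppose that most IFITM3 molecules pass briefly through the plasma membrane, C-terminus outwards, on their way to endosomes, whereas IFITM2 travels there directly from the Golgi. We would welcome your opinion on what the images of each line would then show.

I start with what the antibody can reach. Each IFITM3 molecule that visits the surface displays HA to the medium, where 5 µg/ml antibody is about 33 nM. At a typical association rate, binding takes roughly a few minutes or less, so even short visits should label a useful fraction. Over three hours, those molecules would carry antibody inwards and accumulate it, although little IFITM3 is on the surface at any moment.

IFITM2 would never meet the antibody at the surface, but I need to consider whether they could meet inside. Cells at 37°C drink medium, and an IFITM2 tag facing the endosomal lumen could bind antibody arriving that way. Cells given no anti-HA would not reveal this. How much could arrive? The medium contains about 20,000 antibodies per picolitre, and a rough uptake of a few tenths of a picolitre gives several thousand per cell, some of which will be recycled or degraded. Surface capture by an overexpressed protein could plausibly bring in tens to hundreds of thousands. Fluid uptake could therefore give faint puncta, but should match IFITM3 only if that protein's flux is very low. Settings chosen on bright, surface-labelled IFITM1 will further play down the weak signal.

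I therefore expect the IFITM3 line to show distinct intracellular puncta, often perinuclear, with little or no surface outline. The IFITM2 line should be much dimmer, near background or with faint puncta, despite containing a similar amount of protein, because the secondary reveals only antibody taken up while the cells were alive. IFITM1 should outline the cell surface. I would not read faint IFITM2 puncta as surface transit. If they appear, feeding a matched irrelevant rat antibody and feeding anti-HA to untagged cells would help gauge fluid uptake, bearing in mind that luminal HA may improve retention.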